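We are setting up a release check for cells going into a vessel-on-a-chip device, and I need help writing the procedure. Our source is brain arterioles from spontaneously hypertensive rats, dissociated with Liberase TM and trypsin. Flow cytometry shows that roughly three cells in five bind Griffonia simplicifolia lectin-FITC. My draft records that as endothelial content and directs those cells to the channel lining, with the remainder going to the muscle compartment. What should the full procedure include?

Change the cell assignment first, because your draft would probably line the channel with smooth muscle. The lectin's endothelial reputation comes from settings such as mouse brain. In rat arterioles dispersed with your enzymes, it picks out smooth muscle and passes over CD31-positive endothelium. Support for this is limited, results differ among laboratories, and a hypertensive strain needs its own check, so give step 2 priority.

1. Clear away meninges and myelin, and filter gently digested cortex through a 10 µm mesh. Dissociate the retained arterioles separately, keeping out the filtrate with its capillary pericytes and parenchymal cells.
2. Test a small portion with lectin-FITC and anti-CD31-PE together. Look for two distinct single-positive groups. Extensive overlap means lectin alone cannot identify muscle in your material.
3. Include anti-CD11b on its own fluorophore to gate out microglia and perivascular macrophages.
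4. Record smooth muscle content as 100 × (lectin-positive, CD31-negative, CD11b-negative cells) ÷ (all live single cells). Use the CD31-positive, CD11b-negative gate to count endothelium and to sort cells for the lining.
5. For the muscle compartment, take a separate portion and tag CD31 and CD11b with PE antibodies. Deplete with anti-PE magnetic beads, then collect lectin-stained cells with anti-FITC beads. Expect roughly nine in ten to be FITC-positive. The PE fraction includes myeloid cells, so it is not pure endothelium.
6. Run quantitative RT-PCR on the collected cells alongside whole cortex and the PE fraction. Require enrichment of Acta2 and Myh11 and depletion of endothelial, myeloid, glial and neuronal markers.

Until that confirmation is in hand, the batch record should say "Lectin-positive cells, presumptive vascular smooth muscle (%)". Repeat the double stain whenever you switch lectin product, enzymes or disease model.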